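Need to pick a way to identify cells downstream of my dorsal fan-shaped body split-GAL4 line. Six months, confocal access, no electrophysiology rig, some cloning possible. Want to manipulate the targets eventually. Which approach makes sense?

I'd use the connectome to choose candidates, trans-Tango to check them, and existing split-GAL4 lines to manipulate them. That fits six months and needs no cloning.

Spend the first two weeks matching your line to EM cell types, using MultiColor FlpOut if it contains several. Rank their outputs in neuPrint and FlyWire, favoring partners with at least five to ten synapses per connection in both datasets. Search NeuronBridge for drivers for the best five or so and order them immediately, along with the tracing stocks. Image your line's ventral nerve cord too, since some dorsal fan-shaped body drivers include cord neurons that affect sleep.

In months two and three, cross to trans-Tango. Your split halves need to be in one stock, and you should check that the resulting flies carry every component. Rear at 18°C, dissect about ten brains at each of two and three weeks after eclosion, and include controls lacking one hemidriver. Expect dense labeling in the fan-shaped body, so use cell bodies and projections outside it to identify types. A missing partner doesn't rule out a connection.

Use the remaining months to test two or three targets with their own drivers, activating with CsChrimson and silencing with GtACR1 or Kir2.1. For optogenetics, feed 0.2 to 0.5 mM all-trans retinal for about three days in the dark, and include light-exposed genetic controls, especially if you are measuring sleep.

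For functional evidence, you can image GCaMP in targets on the confocal while activating your neurons in an explanted brain. This needs a LexA driver for one side, which is the best use of your cloning. Responses may be inhibitory and hard to see at low baseline activity.

If you only need to check one specific pair, synaptic GRASP is more direct, though it also needs that LexA line. If no clean target driver exists, trans-Tango's QF output can drive QUAS effectors, but it will affect all labeled partners together.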